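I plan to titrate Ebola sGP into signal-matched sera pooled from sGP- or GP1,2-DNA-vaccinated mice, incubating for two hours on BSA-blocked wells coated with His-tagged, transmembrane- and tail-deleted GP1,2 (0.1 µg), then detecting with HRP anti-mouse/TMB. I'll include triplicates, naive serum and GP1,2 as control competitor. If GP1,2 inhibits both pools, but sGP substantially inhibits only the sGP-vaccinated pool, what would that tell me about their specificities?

Let's start with what the plate can see. We only detect antibodies that bind coated GP1,2, so anything unique to sGP is invisible. The two proteins share roughly their first 295 residues, while GP1,2 adds the rest of GP1, including the mucin-like domain, and GP2. Soluble sGP can therefore lower our signal by occupying antibodies that recognize both.

Could the coating mislead us? A truncated, tagged protein on plastic may lose some native epitopes and expose buried ones. To create our pattern artificially, it would have to selectively hide most of the shared epitopes seen by the GP1,2 pool, or draw most of that pool's signal from unfolded protein. But the same coat displays shared epitopes well enough for the sGP pool, and soluble GP1,2 inhibits both pools, so both recognize structures present without adsorption. Some distortion could shift our percentages, but it is unlikely to produce the whole contrast.

We should also ask whether one pool simply has too much antibody for the sGP to absorb. Matching signals doesn't exactly match concentrations or affinities, but within the assay's responsive range it makes a large mismatch unlikely. Inhibition by GP1,2 shows that the resistant pool can be competed, and the titration would reveal a modest mismatch as a shifted curve.

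So we can read this as a real difference in specificity. In sGP-vaccinated mice, the antibodies that bind GP1,2 largely cross-react with sGP, through the shared N-terminal region. In GP1,2-vaccinated mice, most of the detected binding is to epitopes that sGP lacks or presents differently, plausibly the mucin-like domain, GP2 or conformations specific to GP1,2. We haven't mapped those epitopes, excluded a cross-reactive minority or measured neutralization, but we have shown that the two vaccines focus the GP1,2-binding response differently.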